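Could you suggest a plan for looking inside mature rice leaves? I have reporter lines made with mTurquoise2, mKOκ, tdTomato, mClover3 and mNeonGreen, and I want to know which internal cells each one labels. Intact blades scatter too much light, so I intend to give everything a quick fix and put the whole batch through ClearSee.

Split the batch by protein, because a quick fix can leave expressing cells dark after clearing. Use fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum at room temperature, cycling five times initially and then every 15 minutes. Give mTurquoise2, mKOκ and tdTomato 1.5 hours. For mClover3, first scrape the wet adaxial surface two or three times with a razor, then fix for three hours. Image mNeonGreen in live scraped leaves, since neither scraping nor overnight fixation protects it adequately. The evidence is qualitative, so compare live and cleared positive tissue first.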